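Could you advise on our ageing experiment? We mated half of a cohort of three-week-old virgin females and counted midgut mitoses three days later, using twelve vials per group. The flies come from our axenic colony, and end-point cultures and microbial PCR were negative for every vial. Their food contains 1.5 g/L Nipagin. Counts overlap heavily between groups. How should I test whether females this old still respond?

Go ahead with the standard comparison. Virgin controls can mislead when microbial slime on their food stimulates gut division and obscures the mating effect. Your vials were verified axenic, which removes that cause, so you need neither stronger preservative nor a repeat on different food.

Average the counts within each vial, then calculate the mated/virgin ratio and its confidence interval across vials. Provided mating succeeded, an interval excluding your smallest meaningful change supports no appreciable day-three response in these older axenic females. A broader interval leaves the question open.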